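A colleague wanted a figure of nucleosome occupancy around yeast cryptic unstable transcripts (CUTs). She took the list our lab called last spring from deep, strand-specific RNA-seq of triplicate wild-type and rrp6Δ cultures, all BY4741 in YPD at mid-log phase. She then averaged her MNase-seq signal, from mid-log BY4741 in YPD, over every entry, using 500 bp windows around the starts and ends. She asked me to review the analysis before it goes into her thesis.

The list was called from sensitive, replicated RNA-seq in the same strain, medium and growth phase as her nucleosome map. Every entry has therefore already shown the property that defines a CUT, which is accumulation when Rrp6 is lost.

A catalogue average can mislead when the list comes from less sensitive measurements or different conditions. Some entries may then be stable transcripts, which can lend their own 3′ nucleosome depletion to the whole class. Such a list needs retesting against matched mutant RNA-seq, with confirmed and unconfirmed entries plotted separately. Here that would only repeat the test that built the list, so she was right to average all of it.

Her unscaled windows around each end are also appropriate. I suggested adding protein-coding genes and stable noncoding transcripts as reference curves, and giving the source of the list in the legend. If the 3′ curve is flat, she should report no well-defined depleted region, since variable termination can blur a dip. The analysis can go into the thesis.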